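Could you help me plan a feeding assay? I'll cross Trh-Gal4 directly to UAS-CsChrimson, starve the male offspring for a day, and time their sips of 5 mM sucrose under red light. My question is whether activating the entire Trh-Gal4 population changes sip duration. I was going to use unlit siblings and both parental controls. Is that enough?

Yes, it is. Extra work is needed when an effect is assigned to the nerve cord using the Trh/tsh flip-out, since that line also labels a few lateral subesophageal and posterior lateral protocerebral brain neurons. You are using the full driver and asking about all its cells, so there is no location to get wrong.

Give every group the same retinal feeding and starvation, and run the genotypes together, lit and unlit. Compare the light-dependent change in sip duration with that in the parental controls, and report it as the effect of activating the Trh-Gal4 population.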